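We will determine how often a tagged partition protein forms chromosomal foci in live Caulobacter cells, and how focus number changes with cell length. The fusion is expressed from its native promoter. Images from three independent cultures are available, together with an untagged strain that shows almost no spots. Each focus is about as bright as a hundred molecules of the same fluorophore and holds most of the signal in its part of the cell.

Ordinary spot counting is suitable. An untagged baseline becomes misleading when foci contain only a few fluorophores, because unfused fluorescent protein can produce similarly faint, apparently stationary spots in a sizeable minority of cells. Such work needs a promoter-matched fluorophore-only strain. Our foci contain around a hundred molecules, far above that range, so faint background spots cannot account for them. Reports of that background vary between labs, and a look at our intensity histogram will confirm that the counted foci lie well clear of the dimmest detections.

The analysis will proceed as follows.

1. We will correct for camera offset and uneven illumination, segment cells from phase-contrast images, and exclude cells that overlap or touch the image edge.

2. We will measure each spot's integrated intensity after subtracting local background. One threshold, set well above single-molecule brightness and below the main population of foci, will apply to all cultures.

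3. We will run the untagged images through the same settings to measure false detections from autofluorescence and noise.

4. We will record cell length, focus number and focus position, and inspect a random set of overlays for segmentation errors or merged spots.

5. For each culture, we will divide the number of cells with foci by the number scored. We will also tabulate cells with zero, one, two or more foci in length bins.

6. We will report the mean and spread across the three cultures, treating the culture as the replicate, and check that modest changes to the threshold leave the pattern intact.

The foci will be interpreted as real assemblies of the partition protein, and their frequency will be reported directly beside the untagged value. No free-fluorophore correction is needed. Two foci closer than the optical resolution may be counted as one, which we will note when describing short cells.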